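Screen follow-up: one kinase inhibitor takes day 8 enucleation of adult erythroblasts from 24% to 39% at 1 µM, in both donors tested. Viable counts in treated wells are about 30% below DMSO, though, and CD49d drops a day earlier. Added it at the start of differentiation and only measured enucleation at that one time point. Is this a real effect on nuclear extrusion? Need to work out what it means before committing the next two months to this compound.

It may be real, but my bet is faster maturation rather than a specific effect on extrusion. Earlier CD49d loss and fewer cells both fit an earlier exit from division. Also, 39% of 70 cells is about 27 reticulocytes, against 24 per 100 in DMSO, so absolute yield has barely changed. Selective loss of nucleated cells could give much the same result.

I'd spend two weeks on one experiment in both donors, comparing DMSO with early addition and a 24-hour late addition once orthochromatic cells dominate. Test 0.1, 0.3 and 1 µM, and measure daily from day 5 to 12 with counting beads, a DNA dye, annexin V and CD49d/band 3.

- If DMSO catches up and late addition does nothing, the compound accelerates maturation.
- If the percentage rises alongside death, without extra reticulocytes, you're seeing selective loss.
- If late addition increases absolute reticulocytes without changing viability, an extrusion effect is plausible. Confirm it on sorted orthochromatic cells, ideally with live imaging.

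If your base is IMDM, it may be holding that 24% baseline down. Also run DMSO and 1 µM in human plasma-like medium (HPLM), which can roughly double day 8 enucleation, matching supplements, density and feeding. That checks whether your cells do better there, and whether the compound still adds anything.

Commit the two months only if late addition works and a structurally unrelated inhibitor of the same kinase reproduces it, since off-target activity is common at 1 µM. Otherwise, pursue it only if faster maturation is itself useful to you.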